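Mice engineered to carry a single T cell receptor can have regulatory T cells (Tregs) in the gut without ever receiving the matching antigen, even when the spleen looks nearly Treg-free. In Rag2-deficient DO11.10 mice, whose receptor recognizes ovalbumin, untreated animals on ordinary chow have no Foxp3+ Tregs in the thymus and very few in the spleen and lymph nodes. Yet the Foxp3+ percentage among CD4+ T cells exceeds that of wild-type mice in the small intestinal epithelium and in the lamina propria, the tissue beneath the epithelium, of both small and large intestine.

The mistake is to sample the thymus or spleen, call the animal Treg-free, and credit every gut Treg found after antigen feeding to that antigen. Some of those Tregs may have been there all along, although a high percentage need not mean many cells. Even the gut-draining mesenteric nodes are a poor stand-in for the intestine. Nor should you assume that the background cells came from the thymus, even though they resemble wild-type Tregs in Helios, Neuropilin-1 and Treg-specific DNA demethylation, features often read as signs of thymic origin.

The background depends partly on diet. It may arise from cross-reaction with food or microbial antigens. Alternatively, a few cells, supported by chow-dependent metabolites, may fill a gut niche with no competing Tregs. Chow does not generate these cells over four weeks in bone marrow chimeras that also contain wild-type cells, and whether the pattern extends to other receptors isn't established.

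Results differ between labs, so check your own colony. In untreated mice on your usual diet, compare the gut site you study with the spleen, measuring the Foxp3+ percentage among live CD4+ cells carrying the transgenic receptor. A clear gut excess reveals a background that spleen sampling would miss.

If you need a lower background, start a purified casein diet before weaning. This lowers it in the small intestinal lamina propria and mesenteric nodes without abolishing it, and an effect in the colon or epithelium isn't established. If you need to show new conversion, one workable way is to transfer sorted naive Foxp3-negative cells into congenically marked wild-type hosts before feeding antigen.

Untreated Rag2-deficient DO11.10 mice remain a reasonable near-zero baseline for the thymus and spleen. For gut work, assume that Tregs may already be present, and judge induction against the same tissue from mice fed the same base diet without antigen.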